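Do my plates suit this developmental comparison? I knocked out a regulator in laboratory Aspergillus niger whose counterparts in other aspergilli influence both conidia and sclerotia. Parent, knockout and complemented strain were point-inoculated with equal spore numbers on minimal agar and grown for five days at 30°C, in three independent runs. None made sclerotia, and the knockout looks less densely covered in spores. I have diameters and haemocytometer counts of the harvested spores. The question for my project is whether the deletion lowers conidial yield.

The detail that matters is your endpoint, conidial yield, which the parent displays perfectly well on minimal agar. Your plates suit the question.

The lack of sclerotia would be a problem if you were asking whether the gene is needed to make them. The laboratory strain forms essentially none on routine media, which hides any defect, and that question calls for separate malt extract plates with 1% Triton X-100. Conidial yield belongs on detergent-free plates like the ones you have.

Multiply each spore concentration by its dilution factor and harvest volume to get conidia per colony. Then divide by colony area, calculated as π × (diameter/2)², so that a smaller colony is not mistaken for one that sporulates poorly. Report the diameters as well. Compare the knockout with the parent within each run, using the three runs as replicates.

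If yield per unit area is consistently lower and recovers in the complemented strain, you can conclude that the gene contributes to conidiation on this medium. Keep the claim to that trait.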